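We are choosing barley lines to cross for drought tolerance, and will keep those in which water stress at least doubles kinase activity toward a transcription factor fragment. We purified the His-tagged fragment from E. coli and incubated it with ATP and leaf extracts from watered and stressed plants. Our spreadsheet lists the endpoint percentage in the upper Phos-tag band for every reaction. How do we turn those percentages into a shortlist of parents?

An upper band collects phosphate from two periods: expression in E. coli, which can phosphorylate even a fragment lacking a kinase domain, and incubation with extract.

Let f = upper/(upper + lower), and call its starting value b. If watered and stressed extracts add net fractions w and s, your endpoints are b + w and b + s. Their ratio lies closer to one than s/w does. If b equals w, a true doubling appears as 1.5-fold, and you discard a qualifying parent. The ratio you need is:

s/w = (f(stressed) − b)/(f(watered) − b).

Endpoints cannot supply b. Evidence on how often host phosphorylation occurs is thin, so test your stock with and without phosphatase. Look for a phosphatase-sensitive upper band that ordinary gels lack.

If it appears, treat the batch with untagged alkaline phosphatase, repurify on Ni-NTA so that leftover enzyme cannot oppose the kinases, and recheck. Repeat the assays, measuring the remaining b in reactions stopped at time zero. Shortlist by the corrected ratio, provided w clearly exceeds measurement noise.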